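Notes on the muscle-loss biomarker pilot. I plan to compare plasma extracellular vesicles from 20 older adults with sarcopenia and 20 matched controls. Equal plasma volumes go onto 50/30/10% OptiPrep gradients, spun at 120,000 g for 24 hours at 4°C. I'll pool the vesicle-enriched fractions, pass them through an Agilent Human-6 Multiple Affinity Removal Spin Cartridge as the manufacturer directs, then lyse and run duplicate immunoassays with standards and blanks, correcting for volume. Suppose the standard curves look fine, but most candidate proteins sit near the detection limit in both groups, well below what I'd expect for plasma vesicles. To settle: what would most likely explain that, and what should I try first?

A plasma vesicle arrives at the gradient carrying adsorbed proteins, including albumin and immunoglobulins. During 24 hours in cold iodixanol, it moves towards its buoyant density and sheds some loosely held material. It could degrade or miss the collected fractions, but these conditions usually preserve vesicles, and near-total loss would require substantially wrong fraction selection.

Next, still intact, it enters a bed of antibodies against albumin, IgG, IgA, transferrin, haptoglobin and antitrypsin. The cartridge is designed to let unrelated soluble proteins pass, but here each candidate protein is tethered to a particle bearing the cartridge's targets. A few surviving coat molecules can anchor the whole vesicle, and the gradient has removed much of the free protein that would compete for binding. Larger vesicles can also lodge in the bed or any prefilter. Their cargo is then discarded before lysis. This could plausibly remove most of the signal in both groups while leaving the standard curves perfect.

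Surviving vesicles are also diluted by loading buffer and washes, perhaps severalfold. Volume correction cannot restore detectability, so this would compound the loss, although it would not explain low total recovery.

The likeliest explanation is vesicle retention during depletion. The first step is to split one gradient pool, bypass the cartridge with half, and lyse and assay both at matched dilution for the candidates and a vesicle marker such as CD9 or syntenin. Much higher recovery in the bypassed half would justify dropping depletion, which targeted immunoassays rarely need. If both remain low, fraction selection and assay recovery in iodixanol and lysis buffer should be checked next.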